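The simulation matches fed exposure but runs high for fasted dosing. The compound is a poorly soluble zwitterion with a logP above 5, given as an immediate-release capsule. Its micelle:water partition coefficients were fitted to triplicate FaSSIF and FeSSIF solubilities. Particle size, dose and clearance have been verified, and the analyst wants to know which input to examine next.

**Likely cause:** The coefficients may be too high because the media contained no fatty acid. Oleic acid can reduce fasted solubility by around half. Fed agreement offers no reassurance, since permeability-limited absorption barely responds to these coefficients.

**Test:** Repeat the measurements beside media supplemented with oleic acid (0.53 mg/mL fasted, 6.5 mg/mL fed) and cholesterol (0.027 and 0.72 mg/mL). Hold fasted media at pH 6.5. Test fed media at pH 5, 6.5 and 7, because supplementation may depress solubility near pH 5 yet raise it near neutrality.

**Fix:** Refit S = S0(1 + Kn·B/W) + Si(1 + Ki·B/W) to each pair on its own, beginning with fasted pH 6.5 and fed pH 5. S0 and Kn are the neutral form's aqueous solubility and coefficient, Si and Ki the ionized form's, B is bile salt molarity, and W is 55.6 M. Do not pool the pairs, as the model cannot represent composition. Check the fasted residual, rerun both sets, and compare with observed fasted exposure.

**Caution:** This explanation has limited support. If supplementation does not lower fasted solubility, look elsewhere.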